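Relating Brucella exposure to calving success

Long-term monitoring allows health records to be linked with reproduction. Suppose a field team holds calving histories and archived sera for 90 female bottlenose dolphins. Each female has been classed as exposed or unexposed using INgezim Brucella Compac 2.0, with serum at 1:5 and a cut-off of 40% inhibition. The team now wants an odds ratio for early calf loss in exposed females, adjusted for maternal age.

The exposure labels must be corrected before any model is fitted. At this livestock dilution, something like one unexposed dolphin in four tests positive, probably because concentrated serum blocks the kit's antibody nonspecifically. Mixing those females into the exposed group tends to pull the odds ratio toward one, and adjusting for age cannot repair that.

Reassay the archive at 1:20, with 5 µL serum and 95 µL diluent per well. Compute inhibition as 100 × (1 − sample optical density / negative control optical density), and retain the 40% threshold. A 1:10 dilution still leaves some false positives, while 1:40 starts to miss infected animals.

Because 1:20 rests on limited evidence, verify it by running culture-confirmed sera and dozens of known-negative sera from managed dolphins in duplicate at all four dilutions. Select the dilution that finds the most confirmed cases while leaving every negative below the threshold.

Then fit the logistic regression of calf loss on revised status and age. Report its confidence interval, noting that the dilution is provisional and may miss weak or early responses.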